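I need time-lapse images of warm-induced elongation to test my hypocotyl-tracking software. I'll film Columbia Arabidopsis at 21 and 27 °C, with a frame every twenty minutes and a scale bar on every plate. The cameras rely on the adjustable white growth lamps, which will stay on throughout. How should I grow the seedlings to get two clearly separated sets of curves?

Different magnification between cameras won't trouble you with a scale bar in every frame. Notice, though, that part of your measuring equipment is also a stimulus. When a specimen responds to whatever is used to observe it, tuning for good data can suppress the behaviour you came to record.

You would naturally turn up the lamps for crisp images. But under continuous light at 100 μmol m⁻² s⁻¹, seedlings warmed from germination finish only slightly taller than cool ones. The curves could overlap, and you might blame a perfectly good tracker.

Since filming fixes your day length, select brightness and schedule to suit it. Either film four days from stratification at about 10, using longer exposures, or use 100 and raise everything at 21 °C for four days before shifting half to 27 °C for four more. Both should give better than a twofold difference in final length. Short days can work in bright light too, but would cost you the night frames. Don't swap in cry1 for an extra boost, since its percent response falls below wild type's in both suggested regimes, for reasons still unknown. Before filming, confirm the separation by hand under your own lamps, with at least 30 seedlings per temperature in three sowings.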